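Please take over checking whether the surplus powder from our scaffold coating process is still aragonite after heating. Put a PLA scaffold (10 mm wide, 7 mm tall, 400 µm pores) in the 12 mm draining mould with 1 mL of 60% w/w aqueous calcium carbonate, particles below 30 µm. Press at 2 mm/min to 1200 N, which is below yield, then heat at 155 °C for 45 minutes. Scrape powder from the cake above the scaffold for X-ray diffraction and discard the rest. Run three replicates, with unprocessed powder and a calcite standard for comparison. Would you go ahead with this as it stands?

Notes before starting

Aragonite is metastable, so I need to know what in this procedure could turn it into calcite and whether the scraped powder would show it. Dry conversion needs something like 400 °C to proceed at a useful pace, far above 155 °C. Water offers an easier route through dissolution and reprecipitation. But a millilitre of this slurry holds about 1 g of carbonate and only 0.65 g of water, much of which drains during pressing. The remainder should evaporate from an unsealed mould, leaving minutes to tens of minutes of hot, damp contact for a change that usually takes hours or longer. Any conversion that does occur belongs to the real process anyway.

The load sounds large, but 1200 N over a 12 mm bore is around 11 MPa, or 15 MPa if the scaffold carries it all. That is tiny on the scale of carbonate phase changes, and slow pressing supplies nothing like the energy of milling.

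Will there be enough to scrape? The solid occupies about 0.34 mL, or perhaps 0.65 mL as a packed bed. The gap around the scaffold takes 0.24 mL, and its pores take roughly 0.27 mL if it is half void. Even with both completely filled, that leaves a cake about a millimetre thick, around 200 mg. The estimate depends on packing, but diffraction can manage with much less. The cake is also the right material, since the question concerns surplus powder.

PLA will soften at this temperature, and a little might come away with the scrapings. Its strongest reflections lie near 17° and 19° with copper radiation, well clear of aragonite at 26.2° and 27.2° and calcite at 29.4°. The unprocessed powder will reveal any calcite present beforehand, and a gain of a few percent should be visible.

I will run the three replicates as written. I think it very likely that the powder stays aragonite, and these comparisons are adequate to tell me if it does not.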